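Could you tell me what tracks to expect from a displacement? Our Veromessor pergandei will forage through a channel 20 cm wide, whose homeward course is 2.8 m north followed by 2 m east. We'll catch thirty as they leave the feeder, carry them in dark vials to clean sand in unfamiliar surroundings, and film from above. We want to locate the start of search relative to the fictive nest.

The thing to notice is that the trip has two stages with different directions. If an animal can move between stages using information it carries with it, removing the surroundings won't remove the corner. Its first abrupt turn may then be part of the journey, although it looks like the end of one.

I'd expect your ants to run north, swing east, and scatter only after turning again. They need neither pheromone nor a known view for that swing, whose trigger is probably the state of their path integrator. It also tends to come early, averaging about 40–80% of the leg, or 1.1–2.2 m for you. Scored conventionally, it would place search too soon and well west of where it begins.

Film for five minutes, and cut each track wherever a turn exceeds 60° and holds for at least 20 cm. Check successive segments for a common direction with a Rayleigh test. For the second, compare the mean's 95% confidence interval with east, allowing about ±3° for the channel's width. Also calculate the bearing from each ant's turning point to the fictive nest, and compare it with her heading in a paired circular test. After an early turn the nest lies roughly northeast, so you can distinguish aiming at it from following the inner leg. Accept eastward runs as retracing even when they start short of the bend, and mark search where the shared direction disappears.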